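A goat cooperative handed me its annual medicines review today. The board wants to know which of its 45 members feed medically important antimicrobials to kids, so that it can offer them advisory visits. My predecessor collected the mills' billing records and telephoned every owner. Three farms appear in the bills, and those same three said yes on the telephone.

The match is reassuring only for feed that passed through a mill. Suppose an owner picked up premix at the clinic and stirred it into the kids' ration for a week. The mill would know nothing, and months later the owner might honestly say that they buy no medicated feed. That farm would look negative twice and get no visit.

So three is my minimum, and the other 42 need checking most. My first job is to list every veterinary practice each member uses and obtain its sales ledger and prescriptions, including paper pads and earlier authorizations still in force. Next I will trace each prescription to a mill or clinic purchase, calling it unfilled only after searching both. Deliveries need tracing backwards too, since some may lack a prescription. On repeat calls I will ask, "When the kids were sick, did your vet supply anything for their feed or milk?"

The visit list will include every farm with a purchase or reported use anywhere. I do not know how large the gap is in goats, and buying does not prove feeding, so the advisers should confirm what was given.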